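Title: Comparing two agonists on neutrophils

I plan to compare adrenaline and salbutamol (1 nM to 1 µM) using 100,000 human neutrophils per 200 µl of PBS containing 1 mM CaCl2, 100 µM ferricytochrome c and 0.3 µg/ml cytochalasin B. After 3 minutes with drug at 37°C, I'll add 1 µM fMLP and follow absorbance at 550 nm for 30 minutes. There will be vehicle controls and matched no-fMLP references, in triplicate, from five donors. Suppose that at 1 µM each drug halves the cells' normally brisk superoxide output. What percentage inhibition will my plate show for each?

I'm really measuring reduced cytochrome c, so I need to ask whether that stays proportional to superoxide output. The well holds 20 nmol of cytochrome, and I'd expect roughly 1 to 3 nmol of superoxide from 100,000 briskly responding cells. That leaves ample reserve and gives an absorbance rise of roughly 0.06 to 0.2.

Could the drugs intercept superoxide and imitate inhibition? Adrenaline does react with it, but to halve the signal it would have to compete equally with cytochrome c. Here the cytochrome is in hundredfold excess and reacts faster, so I'd expect interception of around a percent or less. Salbutamol lacks the readily oxidised catechol and is even less of a concern. If neither drug affected the cells, I'd see curves close to vehicle.

Could adrenaline instead hide inhibition by reducing cytochrome c directly? It can donate electrons, but there is only 0.2 nmol in the well. Even complete two-electron oxidation would supply about 0.4 nmol. That could be noticeable against a halved signal, but the reaction is slow at neutral pH, and the drug-matched no-fMLP references subtract that background. Any extra oxidation caused by stimulated cells should leave only a small residual.

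I therefore expect the plate to show about 50% inhibition for both adrenaline and salbutamol at 1 µM. I'd subtract each matched no-fMLP reference, then compare the absorbance rise with the corrected vehicle response from the same donor, over the same interval.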